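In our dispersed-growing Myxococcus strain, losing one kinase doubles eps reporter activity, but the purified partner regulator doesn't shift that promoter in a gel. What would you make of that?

I'd suspect the effect is indirect, but a negative shift is weak evidence until you know the regulator was active. Many response regulators bind well only when phosphorylated, and much of Myxococcus EPS control runs through signalling proteins such as the Dif system.

Look at the regulator's domains first. If it has no DNA-binding domain, stop running gels and look for a protein partner or c-di-GMP output. Otherwise, I'd consider these possibilities:

1. It acts through another gene, or the kinase uses a different partner. Compare the kinase, regulator and double deletions. If removing the regulator abolishes the increase, the kinase probably restrains it, perhaps as a phosphatase. If all three are equally high, they probably repress together. If the regulator deletion changes nothing in either background, look for another partner.
2. The protein is inactive as purified. Preincubate it with 20 to 50 mM acetyl phosphate and 5 to 10 mM magnesium chloride for 30 to 60 minutes, or with its kinase and ATP. Confirm phosphorylation on a Phos-tag gel, leave EDTA out of the shift, and titrate to a few micromolar. Include a known target if you have one, or try its own promoter.
3. The probe misses the site. Cover the whole reporter fragment, especially for an enhancer-binding protein, which can bind well upstream. Use poly(dI-dC) as competitor, since GC-rich genomic DNA may compete too well.
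4. The response is peculiar to your strain. Dispersed growth often reflects defects in pili or EPS, and pili themselves feed into EPS regulation. If such a defect interacts with the kinase deletion, it could create the doubling even though your control shares it. Repeat the deletion in a cohesive wild type such as DK1622, measuring native eps RNA and Congo red or trypan blue binding. Run both pairs together under the conditions of your phenotype, and take the effect size from the cohesive pair.

I'd start the deletions in both backgrounds and repeat the shift while they grow. If the genetics implicate the regulator but there's still no binding, ChIP-qPCR will test occupancy in cells, where any cofactors are present.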